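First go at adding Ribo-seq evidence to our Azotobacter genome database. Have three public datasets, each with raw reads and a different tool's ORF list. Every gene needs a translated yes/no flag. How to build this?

I'd reprocess all three from raw reads through one pipeline, since merging the lists would mostly capture differences between tools.

- Check strains and treatments, keeping initiation-arrested libraries for start site evidence only.
- Trim with cutadapt, remove rRNA and tRNA, and map uniquely to your reference with Bowtie2.
- Count sense-strand footprints per gene, excluding about 15 nucleotides at each end.
- Start with a cutoff of 20 reads and 5 RPKM, with coverage spread along the gene, then tune it per dataset against noncoding regions.

Flag yes if any dataset passes, in two replicates where available. Display no as "not detected", since nif genes, for example, are repressed by ammonium, and note genes too repetitive to assess. Store counts, conditions and the original calls alongside, so you can revise thresholds without remapping.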